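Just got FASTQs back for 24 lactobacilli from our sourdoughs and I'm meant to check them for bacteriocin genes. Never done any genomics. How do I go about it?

Assemble each genome, then run the assemblies through BAGEL4, a free web tool for finding bacteriocin gene clusters. You can do the preparation on usegalaxy.eu without any coding. Take one isolate all the way through first, then run the rest as a collection.

Assuming Illumina data, you'll have two files per isolate, R1 and R2. Clean them with fastp, assemble with Shovill and check with QUAST, all on default settings. For Nanopore reads, assemble with Flye instead. Aim for at least 30x coverage, roughly 1.3 to 3.5 Mb in total and under about 200 contigs (assembled pieces). A much larger total suggests a mixed culture. The TYGS website will confirm the species.

Upload each contigs FASTA to BAGEL4, and to antiSMASH for a second opinion, since ordinary annotation often misses these tiny genes. Check candidate peptides with NCBI BLASTP. The convincing hits have a structural gene with immunity and transport genes nearby, though clusters can be split at contig ends. Include the public Lactiplantibacillus plantarum WCFS1 genome as a control, where you should find plantaricin genes.

Record the species, closest bacteriocin, percent identity and cluster completeness for each isolate. Genes only show potential, so test promising strains by well diffusion, using neutralised, catalase-treated supernatant to exclude acid and peroxide.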